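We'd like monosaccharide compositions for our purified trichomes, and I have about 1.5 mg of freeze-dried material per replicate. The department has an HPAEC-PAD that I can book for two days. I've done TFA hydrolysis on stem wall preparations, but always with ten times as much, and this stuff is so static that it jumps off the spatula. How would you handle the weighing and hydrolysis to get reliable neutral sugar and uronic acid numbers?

I'd weigh it directly in the hydrolysis tube and scale down your TFA method. For PAD, 1.5 mg is plenty.

1. Use a microbalance and an antistatic gun, taking about 1 mg. Alternatively, transfer it in 70% ethanol to preweighed tubes, dry and reweigh. Without a microbalance, report mol%.
2. Wash with 70% ethanol before the final weighing, especially if you used a sucrose gradient.
3. Add 300 µl of 2 M TFA, seal with PTFE-lined caps and heat at 121 °C for an hour. Include a blank, your stem material and a sugar mix to estimate losses.
4. Cool, add an internal standard such as 2-deoxyglucose (check that it resolves), and spin. Dry the supernatant at 40 °C or below, then twice more from isopropanol.
5. Dissolve in 500 µl water, filter, and try 1:10 and 1:50 dilutions against 1 to 100 µM standards.
6. On a PA20 or similar, separate neutral sugars with dilute NaOH, then uronic acids with an acetate gradient. Check the xylose/mannose and rhamnose/arabinose pairs first.

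TFA releases uronic acids incompletely, so if they're crucial, precede it with methanolysis (2 M methanolic HCl, 80 °C, 16 hours). It also leaves crystalline cellulose, so save the pellet for Saeman hydrolysis.

Finish hydrolysis before your booking, as two days allows only about 40 to 50 injections, including standards.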